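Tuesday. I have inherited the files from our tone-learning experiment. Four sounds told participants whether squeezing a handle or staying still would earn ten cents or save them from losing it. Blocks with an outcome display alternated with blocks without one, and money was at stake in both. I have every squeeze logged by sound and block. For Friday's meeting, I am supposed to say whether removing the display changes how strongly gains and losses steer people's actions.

My instinct says no display, less pull. But the sounds keep their value, and squeezing should drop mostly for loss sounds, so I should predict greater Pavlovian bias, maybe by two fifths. Average accuracy could improve and hide that. I'll plot all four accuracies per block type, then compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) for each. Support for the prediction is slim, and the plot will show whether it carries over to sounds. If it does, I'll offer two readings on Friday: people felt less in control, or they became warier of squeezing.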